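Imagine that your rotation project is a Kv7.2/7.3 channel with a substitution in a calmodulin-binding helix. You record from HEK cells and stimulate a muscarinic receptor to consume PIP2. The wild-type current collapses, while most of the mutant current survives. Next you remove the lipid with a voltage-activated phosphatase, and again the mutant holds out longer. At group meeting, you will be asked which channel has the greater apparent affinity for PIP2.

You cannot answer yet. Both experiments ask how a channel responds while its lipid is disappearing. A channel that is slow to gain and lose PIP2 could withstand both, even if it needs more PIP2 to open. Your two assays share one weakness.

So turn the question around and supply extra lipid. Express each channel with and without PIP5K, which makes PIP2, using identical channel DNA amounts and ratios. Record at a saturating voltage, say +40 mV, and keep the absolute current densities, because normalizing erases what you need. Now divide the mean with kinase by the mean without.

A channel that was nearly satisfied gains little. A starved channel starts low and can gain severalfold. If your mutant reaches the surface normally, starts low and catches up with wild type, conclude that its apparent affinity is lower, however slowly it decays. Incomplete rescue leaves the matter open.

There are few examples of this mismatch, and rescue cannot distinguish binding from gating. Test your conclusion by titrating diC8-PIP2 onto excised patches.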